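This method is for using an active-site mutant to ask whether an ATPase or atypical kinase must split ATP to drive an assembly step. Treating a "dead" mutant as fully inactive can understate the role of catalysis, since one ATP cleavage per particle may be enough. Kinase-dead RIOK1 D324A, overexpressed in human cells, pulls down far more 40S ribosomal particles than wild type. Most contain mature rRNA, and on these its active site holds density that fits ADP and a phospho-aspartate.

The mutant probably splits ATP and stays trapped by retaining the products, although splitting may also be very slow and altered subunit contacts could explain the trapping. Steady-state and free-phosphate assays can miss a single cleavage whose products stay bound.

Before interpreting rescue, run a single-turnover time course with alpha-labelled ATP on wild type, the mutant and a binding-deficient control, with and without particles. Denature samples to count all ADP, and measure free phosphate alongside. If the mutant makes more ADP than the control, stop treating it as unable to split ATP.

The first thing to try then is comparing buffer, ATP and non-hydrolysable AMP-PNP on stalled wild-type and mutant particles. For human pre-40S particles, deplete the ribosomal protein RPS26 to enrich uncleaved rRNA, for example by electroporating 500 nM siRNA 48 hours before harvest. One way to run the comparison is to incubate bead-bound particles in 70 µL with 1 mM nucleotide for 1 hour at 37°C. Include reactions with 2 µg RPS26 added back together with ATP, which improves cleavage over either alone. Quantify mature/(mature + precursor) rRNA, for example after oligonucleotide-directed RNase H digestion and separation on a 12% polyacrylamide gel with 7 M urea.

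Stimulation by AMP-PNP argues against a need for hydrolysis. In RPS26-depleted human particles carrying wild-type or D324A RIOK1, both nucleotides partly stimulate rRNA cleavage, so ATP binding to RIOK1 probably suffices to stimulate that step. Measure factor release separately.

The evidence for retained products covers D324A on matured subunits, leaving its nucleotide state before rRNA cleavage unknown. For other mutants, including conventional kinases, look up whether the assay that defined them as dead could detect one turnover, and run the check before investing in particle maturation assays.

Calling catalysis dispensable is justified when only wild type makes ADP above the control and the mutant rescues at native levels without the endogenous enzyme. Otherwise, default to reporting that a rescuing mutant supports the step, and leave the need for hydrolysis open until you have tested it.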